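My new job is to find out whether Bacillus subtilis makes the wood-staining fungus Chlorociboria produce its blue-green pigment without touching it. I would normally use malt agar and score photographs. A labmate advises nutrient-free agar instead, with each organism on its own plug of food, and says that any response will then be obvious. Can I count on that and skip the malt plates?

No, I cannot count on it for these organisms. The advice comes from Aspergillus nidulans facing Streptomyces rapamycinicus. There, nutrient-free agar gives thin mycelium with easily seen yellow pigment before the colonies meet, while dense growth on minimal agar seems to make the colour much harder to see. For that pair I would go straight to plugs. I have a different fungus, pigment and bacterium, and the benefit has not been established for any of them.

It is still worth trying, since malt plates alone might hide a response. I will pour agar with only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, cut two opposing 15 mm wells and fill each with its occupant's growth agar. Replicates will sit beside ordinary malt plates at a temperature that suits my fungus. Both sets need fungus-only controls, especially as Chlorociboria can colour on its own.

If malt gives clear colour that depends on the bacterium and precedes contact, I will stay with malt. If only the plug plates show induction, I will move the project onto them.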